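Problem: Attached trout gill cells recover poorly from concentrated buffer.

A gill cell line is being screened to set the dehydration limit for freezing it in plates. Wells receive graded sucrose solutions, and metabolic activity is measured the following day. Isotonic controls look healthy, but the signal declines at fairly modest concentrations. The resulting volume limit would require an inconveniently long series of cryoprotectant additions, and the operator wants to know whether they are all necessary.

A hypertonic survival curve reflects the solute used as well as the water lost. In endothelial layers, sucrose can be harsher than NaCl at the same nominal osmolality. Sugar alone may thus exaggerate sensitivity to shrinkage, while salt alone may make sugar solutions seem too safe. Findings differ among laboratories, so check whether this applies to gill cells.

1. Set up both solutes. This is the essential correction. Use one isotonic HEPES-buffered saline with calcium and magnesium, and match the series from 500 to 4000 mOsm/kg in increments of 500.

2. Weigh additions per kilogram of water. At molality m, sucrose contributes about m(1 + 0.095m) Osm/kg, and NaCl contributes 1.85m to 2.0m, rising with concentration. Reaching 1500 mOsm/kg takes about 375 g sucrose or 38 g NaCl.

3. For diluted stocks, estimate osmolality as (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂). Here V is volume, M is osmolality, and w is density times water mass fraction. This ignores nonideality, so verify by osmometry.

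4. Take a baseline resazurin reading. Expose both series together for 15 minutes, restore isotonic buffer, culture for 24 hours, and reread. Divide each final/baseline ratio by that of identically washed isotonic controls to obtain yield.

5. Fit each series to Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic and A, B and C are fitted constants.

6. Overlay the fits. Overlap points to shrinkage. If they separate, recheck the solutions and look for bare patches. Viscous washes might strip cells, or salt entry might reduce shrinkage, though neither is established.

7. Select an osmolality below any appreciable fall in the harsher curve. Isotonic osmolality divided by this value gives the minimum relative osmotically active volume. A better salt curve alone does not justify dropping additions.

8. Validate the full cryoprotectant procedure, assessing swelling and toxicity separately.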